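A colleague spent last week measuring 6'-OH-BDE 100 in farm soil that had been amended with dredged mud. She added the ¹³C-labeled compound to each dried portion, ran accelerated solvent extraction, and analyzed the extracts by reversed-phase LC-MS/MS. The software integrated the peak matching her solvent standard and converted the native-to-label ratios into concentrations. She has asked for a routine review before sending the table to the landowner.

The integration needs another look, because it may capture only part of the analyte. Native and labeled 6'-OH-BDE 100 both turn into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Accelerated solvent extraction enhances this in sediment, so solvent standards understate it. Her label compensates only if both forms convert equally and enough parent survives to measure. Some nondetects could therefore be false.

Since this is soil, she should first compare an extracted matrix spike with a solvent standard. If it shows the same conversion, she should locate both peaks in each injection's labeled channel and accept native peaks that coelute with them and show the confirmation transition. She should then reprocess standards, blanks and samples using R = (native parent + native product)/(labeled parent + labeled product), where each term is a peak area.

Similar response of the two compounds is unverified, so the table should include native spike recoveries. She should also check that the product's share agrees between channels and flag detections based on product alone.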